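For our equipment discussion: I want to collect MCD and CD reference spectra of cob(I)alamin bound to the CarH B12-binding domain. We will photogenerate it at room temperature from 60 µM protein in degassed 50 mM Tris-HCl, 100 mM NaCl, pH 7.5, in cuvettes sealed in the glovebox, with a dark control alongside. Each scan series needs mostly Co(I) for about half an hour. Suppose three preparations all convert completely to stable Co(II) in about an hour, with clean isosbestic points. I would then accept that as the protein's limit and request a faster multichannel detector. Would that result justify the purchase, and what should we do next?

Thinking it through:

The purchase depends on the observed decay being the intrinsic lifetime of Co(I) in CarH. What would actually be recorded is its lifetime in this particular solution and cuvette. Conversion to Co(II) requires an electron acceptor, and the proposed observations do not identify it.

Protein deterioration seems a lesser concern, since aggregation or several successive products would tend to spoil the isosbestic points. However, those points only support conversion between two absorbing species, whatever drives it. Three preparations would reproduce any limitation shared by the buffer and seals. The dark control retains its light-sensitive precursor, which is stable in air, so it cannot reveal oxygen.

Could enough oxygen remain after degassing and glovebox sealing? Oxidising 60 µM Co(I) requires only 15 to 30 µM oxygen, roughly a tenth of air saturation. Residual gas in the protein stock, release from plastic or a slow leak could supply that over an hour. But continuing oxygen entry should eventually carry the cobalamin on to Co(III). A Co(II) product that persists argues against a substantial leak, though traces remain possible. Better seals alone might therefore change very little.

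What else would all three preparations share? Each holds a very reactive cofactor in 50 mM Tris, and nothing in the plan tests whether that buffer is inert. Reasoning gets me as far as trying another. The direction is something known only from experiment, and on limited evidence: anaerobic Co(I) in CarH converts fully to Co(II) in about an hour in Tris and lasts longer in phosphate. Whether Tris itself reacts, carries an impurity or affects the protein has not been established.

Accepting the hour as the protein's limit would thus understate what CarH can sustain, and you might buy a detector to outrun a decay that a buffer change could slow enough.

So the result would not justify the purchase. Exchange the protein thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, and follow the 388 nm Co(I) band beside an identically handled Tris sample of matched ionic strength. I can't promise that the gain will cover your half-hour series, so base the equipment decision on the fraction of Co(I) left at 30 minutes in phosphate.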